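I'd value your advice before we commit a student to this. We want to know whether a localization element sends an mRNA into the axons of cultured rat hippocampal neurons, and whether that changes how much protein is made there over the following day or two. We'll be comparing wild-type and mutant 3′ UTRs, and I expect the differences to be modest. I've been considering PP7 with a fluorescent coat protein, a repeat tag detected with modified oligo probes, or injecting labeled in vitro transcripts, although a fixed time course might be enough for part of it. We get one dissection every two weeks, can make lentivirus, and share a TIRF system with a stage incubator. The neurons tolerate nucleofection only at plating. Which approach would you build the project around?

I'd build it around a fixed time course with lentiviral reporters and single-molecule FISH. Modest differences need many axons, and tags or bound probes can alter localization and translation.

1. Put each UTR behind myristoylated Dendra2, omitting internal polyadenylation signals, which reduce titer.
2. Plate in microfluidic chambers, transduce at low, matched doses around day 3, and fix on days 7, 8 and 9.
3. Count transcripts per length of MAP2-negative axon, normalized to somatic expression.
4. In sister cultures, photoconvert distal axons and measure new green signal, with axonal anisomycin controlling for protein arriving from somata.

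Compare both constructs blind within each of four or more dissections, after one pilot.

Add PP7 if transport kinetics become the question. Oligo probes and injected transcripts bring difficult delivery for little gain here. In some cell lines, micromolar 2′-O-methyl beacons against 3′ UTR repeats can also raise reporter mRNA and protein, so you'd need probe-free controls to exclude that in neurons.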